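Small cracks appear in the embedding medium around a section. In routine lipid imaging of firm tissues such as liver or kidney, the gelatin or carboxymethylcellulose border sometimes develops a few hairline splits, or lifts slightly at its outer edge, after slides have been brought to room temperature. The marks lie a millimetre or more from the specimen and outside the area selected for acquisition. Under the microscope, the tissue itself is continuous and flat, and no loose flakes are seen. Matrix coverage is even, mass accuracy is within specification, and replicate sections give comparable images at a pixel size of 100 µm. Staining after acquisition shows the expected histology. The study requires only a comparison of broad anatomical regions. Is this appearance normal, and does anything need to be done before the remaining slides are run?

Yes, this is normal, and you can run the remaining slides as they are. Gelatin and carboxymethylcellulose are mostly water, so they shrink as they dry, and a thin border often relieves the strain by splitting or lifting slightly at its free edge. Firm tissues such as liver and kidney hold together and adhere well, so they are usually unaffected.

Your observations already cover the ways it could matter. The marks are at least ten pixels from the specimen and outside the acquisition area, the tissue is flat and continuous, and the matrix is even. Good mass accuracy, comparable replicates and the expected histology all support the preparation being sound for comparing broad regions at 100 µm.

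I would keep the protocol unchanged, since altering the embedding or drying partway through could introduce a batch difference for no benefit. Ordinary handling is all that is needed:

1. Let each slide reach room temperature in its sealed container or a desiccator, typically for 15 to 30 minutes, so that moisture does not condense on the tissue.
2. Look it over before applying matrix and take the usual optical scan, which also records where the cracks were.
3. Keep the acquisition region on the tissue and a narrow margin, and place any background region on flat, intact medium.

There is no need to trim, rewet or press down the border, as doing so is more likely to damage the section than the cracks are. A slide would only deserve a second look if a split entered the tissue, the tissue edge itself lifted, or a piece of medium came loose enough to fall into the instrument. In that case, remove the loose piece with fine forceps, or use a neighbouring section if the tissue is affected. Nothing you describe calls for that, and the data already collected can be used as they stand.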